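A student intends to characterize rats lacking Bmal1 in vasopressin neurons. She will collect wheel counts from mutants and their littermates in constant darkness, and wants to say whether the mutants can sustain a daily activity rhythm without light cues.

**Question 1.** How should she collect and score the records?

She should record about four weeks of darkness, matching assay and lighting history across genotypes, then run periodograms on everyone's final week.

**Question 2.** Why not stop sooner?

In one corresponding mouse line, most lose detectable wheel rhythms after roughly 10 to 20 days. Labs' results differ, so she should check for this in rats.

**Question 3.** Would vanished wheel rhythms justify "arrhythmic"?

No. Most of those mice apparently retain weak home-cage rhythms, though whether the assay explains that is unresolved. She should compare motion-monitored rats with and without wheels before applying the label.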